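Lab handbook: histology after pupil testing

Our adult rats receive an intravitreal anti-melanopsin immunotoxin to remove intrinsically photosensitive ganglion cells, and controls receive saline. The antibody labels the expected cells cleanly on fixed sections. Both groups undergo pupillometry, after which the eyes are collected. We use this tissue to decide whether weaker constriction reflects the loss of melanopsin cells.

Staining reveals binding in fixed tissue, but killing depends on uptake and vulnerability in life. Unstained cells in another layer can therefore suffer as badly as the target.

1. Cut vertical sections at matched eccentricity, so that every layer appears.
2. Add calbindin and other broad markers, validated in control rats, because ganglion cell stains miss horizontal cells.
3. Calculate 1 − (treated density / control density) per class, because pooling conceals sparse populations.
4. Verify surprises with another marker, since expression can fall without death.
5. If other classes are depleted, credit the pupil change only to the treatment.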